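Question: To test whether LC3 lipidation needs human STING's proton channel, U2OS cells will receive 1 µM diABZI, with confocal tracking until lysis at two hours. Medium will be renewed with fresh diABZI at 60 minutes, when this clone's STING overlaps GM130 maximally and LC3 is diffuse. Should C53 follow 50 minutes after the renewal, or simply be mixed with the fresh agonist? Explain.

Model answer: Applying blocker and stimulus together risks disabling a second process and crediting the wrong one. Similarly, liposomes intended to kill abdominal macrophages also kill liver macrophages, confusing their contributions. C53 given with agonist can stop STING reaching the Golgi, abolishing lipidation despite continued TBK1 phosphorylation. Laboratories report differing results, so localisation needs checking, as the planned tracking allows.

This artefact requires that STING has yet to reach the Golgi. At renewal it is already there, as GM130 overlap indicates, and lipidation has not developed. Waiting longer would allow lipidation that C53 cannot undo. Mix C53 with the fresh agonist and lyse as planned.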